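How can a cell contain a normal amount of a protein and look empty under the microscope? Take the copper pump ATP7A. Antibody staining shows it in fibroblasts mainly when it gathers in one compartment, the Golgi. A variant that spreads out fades into the background, and may be wrongly declared degraded.

You asked whether the protein exists, but your method also demanded that it arrive somewhere. Keep that in mind as we turn to behaviour.

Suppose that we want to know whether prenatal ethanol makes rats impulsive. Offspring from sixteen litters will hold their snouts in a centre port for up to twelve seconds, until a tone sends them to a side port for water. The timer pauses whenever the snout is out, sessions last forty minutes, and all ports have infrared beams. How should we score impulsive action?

Any score taken at the destination requires an action to be both started and finished. Whenever detection needs a second event, real cases that stop at the first go uncounted.

Our side port is the Golgi, and the dispersed protein is a rat that pulls out early, checks itself and goes back. Count only early arrivals, and you underestimate impulsive action, perhaps enough to call an impaired group normal. The cell biologist needs a separate Western blot to find what is missing, but we need only the centre beam.

So score two main outcomes. A withdrawal and quick return before the cue, with no side visit, is a premature initiation. An early side entry is a false alarm. Initiations are roughly two to seven times as common, and can expose differences that false alarms miss, especially during long waits. Divide each count by the rat's number of trials, and analyse short and long holds separately, choosing the split, perhaps four seconds, before you compare groups.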